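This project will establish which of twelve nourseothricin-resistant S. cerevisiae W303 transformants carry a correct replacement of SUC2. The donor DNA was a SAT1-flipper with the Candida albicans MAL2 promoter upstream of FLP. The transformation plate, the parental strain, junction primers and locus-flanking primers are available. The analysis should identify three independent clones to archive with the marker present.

Because FLP is under MAL2 control in S. cerevisiae, growth in selective broth will not be a screening criterion. Correct integrants grow poorly in liquid nourseothricin and could be wrongly scored as false positives. Drug-free overnights will also be avoided, since the promoter is leaky and excised cells could accumulate.

All test material will come from agar. Candidates and parent will be streaked on YPD with 10 and 75 µg/mL nourseothricin at 30 °C, and we will adopt a dose that blocks only the parent. After two to three days, one colony per candidate will be patched at that dose. One to two days later, cells will be collected into water for DNA and into 15% glycerol for −80 °C storage.

A clone will count as correctly integrated when both junctions amplify. A short flanking product will flag excision. Retention will be calculated as selective colonies divided by plain YPD colonies from equal volumes, and correct clones with the highest retention will be archived. These retention checks are practical precautions without an established cutoff.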